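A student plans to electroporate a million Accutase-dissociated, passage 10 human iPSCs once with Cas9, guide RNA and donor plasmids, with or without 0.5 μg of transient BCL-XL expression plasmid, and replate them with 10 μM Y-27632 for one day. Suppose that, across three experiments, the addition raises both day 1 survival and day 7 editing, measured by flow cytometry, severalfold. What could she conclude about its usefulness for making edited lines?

Dissociation, electroporation and Cas9 cutting all trigger apoptosis in iPSCs, especially in cells that receive plenty of plasmid. BCL-XL blocks mitochondrial apoptosis, so it preserves the cells most likely to be edited. Its plasmid is then diluted out over several days.

BCL-XL also drives the growth advantage of cells with a 20q11.21 gain, which might suggest a risk of abnormal lines. That advantage, however, comes from inherited overexpression selected over many passages. A single pulse does not create the amplification or give its carriers an extra advantage. It could spare some damaged cells, but protection is brief, these are early-passage cells, and finished clones undergo karyotype and copy-number checks with either method. This is unlikely to offset a severalfold gain.

She can conclude that transient BCL-XL is a useful addition for this line and target. Both groups received Y-27632, so the benefit is additional to ROCK inhibition. More survivors and a higher edited fraction should give her substantially more edited cells per electroporation and fewer colonies to screen.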